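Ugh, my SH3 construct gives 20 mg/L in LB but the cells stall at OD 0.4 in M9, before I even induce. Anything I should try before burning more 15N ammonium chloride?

My first bet is missing trace metals or thiamine, both of which LB supplies. Troubleshoot with ordinary ammonium chloride in parallel 25 mL cultures, including an empty vector control.

- Add a trace metal mix with about 10 to 50 µM iron, plus 10 mg/L thiamine. Confirm that you have 2 mM MgSO4, 0.1 mM CaCl2, 4 g/L glucose and 1 g/L ammonium chloride. Check the strain's genotype too, since an auxotroph can grow on LB carryover and then stop.
- Ease the transition by going from a daytime LB culture into an overnight M9 starter, then inoculating warm M9 at OD 0.05 to 0.1.
- If only the empty vector control grows well, suspect leaky expression. Use a fresh transformant and, for a T7 construct, a pLysS host.
- Measure the pH at the stall. If it is below about 6.5, remake the salts at pH 7.4 and use baffled flasks no more than a fifth full.

Once a condition passes OD 1, confirm expression on a gel before using the isotope.

If nothing works, or you need protein this week, grow in LB to OD 0.7, pellet gently, wash in M9 salts and resuspend in a quarter volume of 15N medium. Induce after an hour's recovery. The cells barely need to grow, and incorporation is usually ample for an HSQC.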